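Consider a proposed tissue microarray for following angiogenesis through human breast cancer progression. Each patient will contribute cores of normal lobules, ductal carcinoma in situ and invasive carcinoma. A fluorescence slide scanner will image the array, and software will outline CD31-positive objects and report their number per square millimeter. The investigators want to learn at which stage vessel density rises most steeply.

Automated counting inherits the blind spots of its input channel. Capillaries in normal lobules can be rich in CD36 yet have no visible CD31 or von Willebrand factor. Invasive carcinoma vessels are CD31-positive and largely CD36-negative, and those around in situ disease span both patterns. A rising CD31 count can therefore reflect a change in staining as well as a change in vessel number.

The effect is not seen equally in all laboratories, so begin with a few spare sections on the intended scanner.

1. Label CD31, CD36, laminin and vimentin, and set thresholds from controls that omit primary antibody.
2. Run a higher-sensitivity CD31 condition alongside the standard one. Many apparently negative capillaries probably hold small amounts of the protein.
3. Review CD36-only objects by eye, especially within lobules. Require a laminin sheath and at least one further sign: a lumen, single-file erythrocytes or continuity with a CD31-positive vessel.
4. Reject adipocytes on morphology, and use vimentin to screen out CD31-positive plasma cells.
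5. Merge each vessel and its pericytes into one object. Pericytes might account for part of the CD36-only signal, and a percentage of cells is not a percentage of vessels.
6. Score intralobular and interlobular stroma separately. Record total density and the CD31-only, CD36-only and double-positive proportions at every stage.

For each stage, let m be the CD36-only proportion of all vessels. As long as the two markers cover every vessel, CD31 alone scales the fold change between stages by (1 − m later) / (1 − m earlier). That factor can differ between the two transitions and shift the apparent steepest rise.

Retain CD31 segmentation if one condition captures almost all verified capillaries, and apply that condition to every core. Otherwise, make verified vessels in either channel the default count before ranking the transitions.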